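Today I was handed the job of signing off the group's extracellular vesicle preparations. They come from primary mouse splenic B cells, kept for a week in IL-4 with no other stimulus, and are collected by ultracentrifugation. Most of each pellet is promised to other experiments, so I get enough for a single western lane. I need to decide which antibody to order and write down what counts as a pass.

My first thought is CD81, since B cells carry it on their surface. But that tells me little about what a vesicle blot will pick up, which changes with how the cells were stimulated. CD81 comes up strongly with LPS, and CD63 with LPS plus IL-4. Our cultures get no LPS, so either antibody could have me throwing out real vesicles. CD9 is the one I can expect to see, and I will order that.

The published support is slim and qualitative, so I should try it on a pilot pellet. I also shouldn't describe the other two proteins as absent, since they may just be below detection.

What else do I need? Serum can supply CD9, so I will spin down cell-free medium in parallel. I will load about 10 µg without reducing agent, include lysate, and split the membrane near 50 kDa to probe calnexin above and CD9 below.

My pass will be CD9 clearly over the medium background, with calnexin seen only in the lysate. Before failing anything for missing CD9, I will check a known positive.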